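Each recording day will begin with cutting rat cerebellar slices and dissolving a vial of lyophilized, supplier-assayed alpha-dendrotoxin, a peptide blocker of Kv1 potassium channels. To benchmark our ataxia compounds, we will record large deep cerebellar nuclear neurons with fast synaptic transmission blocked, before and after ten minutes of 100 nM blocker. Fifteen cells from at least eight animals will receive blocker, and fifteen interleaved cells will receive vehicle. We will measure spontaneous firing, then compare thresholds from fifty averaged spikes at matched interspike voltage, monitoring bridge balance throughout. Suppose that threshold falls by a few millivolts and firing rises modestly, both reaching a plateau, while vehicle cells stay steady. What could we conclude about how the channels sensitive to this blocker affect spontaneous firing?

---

Between the vial and the neuron, some peptide can stick to the reservoir and tubing, so the slice may see less than 100 nM. Fresh, assayed material makes degradation unlikely, and alpha-dendrotoxin blocks sensitive channels at low nanomolar concentrations. Taking a half-blocking concentration of 5 nM for illustration, your dose gives about 95 percent block, and losing half the peptide still gives 91 percent. Slow diffusion into the slice could also limit the response, but that would leave it still developing at ten minutes. Your plateau argues against this, so a modest effect is unlikely to reflect poor delivery.

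Once in the tissue, the blocker reaches synaptic terminals as well as the recorded cell, and could increase transmitter release. With fast transmission blocked, the main route from there to altered firing is closed. Slower modulatory effects remain conceivable, but a lower threshold is just what removing a potassium current that opens below threshold should produce.

The recording itself could mislead if dialysis or changing electrode resistance shifted the apparent threshold. Steady, interleaved vehicle cells and monitored bridge balance answer that, while matching interspike voltage limits differences in sodium channel availability. As for noise, even a spike-to-spike scatter of 1 mV shrinks to about 0.14 mV across fifty independent spikes, well below your shift. Each cell is its own control, and using at least eight animals makes it unlikely that one unusual preparation would drive the result.

I would read this outcome at face value, with good confidence. Channels sensitive to alpha-dendrotoxin, those containing Kv1.1, Kv1.2 or Kv1.6 subunits, normally hold spike threshold a few millivolts higher and modestly restrain spontaneous firing in these neurons under your recording conditions. That is a sound benchmark for your ataxia compounds, so go ahead as planned.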